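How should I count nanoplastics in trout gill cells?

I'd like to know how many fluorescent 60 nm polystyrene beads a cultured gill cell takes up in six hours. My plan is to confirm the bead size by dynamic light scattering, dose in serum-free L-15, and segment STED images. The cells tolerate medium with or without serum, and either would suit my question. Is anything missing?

Your counts will come from software splitting fluorescence wherever it dips between peaks, so they depend on how the beads are arranged on and inside cells. Light scattering describes only the suspension.

Silica shows why that matters. It can look well dispersed in serum-free medium yet coat A549 cells in micrometre-sized clumps. Those saturate the STED detector and cannot be split by watershed, while dimming the excitation hides single particles. Exposure in 10% fetal bovine serum gives countable spots. My own view is that a coat of adsorbed protein keeps the particles stable and less adhesive.

Whether polystyrene on gill cells does the same is something to find out in a pilot. Apply a modest dose of freshly dispersed beads for your six hours, with and without 10% serum, and view both cultures at identical low-power confocal settings. Report eventual counts as objects per cell in the named medium, since one spot can hold several beads. As either medium suits your question, choose serum, and start counting once the pilot shows distinct, unsaturated spots.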